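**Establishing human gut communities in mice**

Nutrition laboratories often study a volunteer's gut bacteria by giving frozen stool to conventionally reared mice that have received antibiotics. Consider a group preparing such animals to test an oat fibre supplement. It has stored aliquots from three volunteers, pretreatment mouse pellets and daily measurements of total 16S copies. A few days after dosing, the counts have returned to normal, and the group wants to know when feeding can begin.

Normal counts cannot settle this question. A mouse's surviving bacteria can restore the total within about four days of antibiotic withdrawal, whether or not anything from the donor has established. Readiness must be judged by composition.

Between compatible mouse colonies, co-housing can deliver a donor-like community in about a day. Frozen human stool requires gavage, which is slower. Dose on two consecutive days, allow at least a week, and sequence recipients alongside donor material, untreated mice and mice given only antibiotics.

Using replicate donor samples and untreated mouse samples, calculate for each variant:

Score = log2(donor abundance / recipient abundance) + log2(donor prevalence / recipient prevalence).

Among variants with an adjusted differential-abundance P below 0.05, those above 4 mark the donor and those below −4 mark the native community. Begin feeding once donor markers are established and few native markers remain.

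These timings and cutoffs come from mouse-to-mouse work, and some human bacteria never colonise mice. Transfer can also fail outright despite antibiotics. Pilot every donor and recipient combination, tracking both marker sets for four weeks.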